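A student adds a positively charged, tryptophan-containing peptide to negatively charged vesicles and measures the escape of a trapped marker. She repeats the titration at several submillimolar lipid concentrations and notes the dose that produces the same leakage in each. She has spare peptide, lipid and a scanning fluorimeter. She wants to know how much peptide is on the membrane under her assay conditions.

**1. Most people would first plot those doses against lipid and fit a line. What does that provide?**

This is equi-activity analysis, which uses P = x(L + W/K). P and L are total peptide and lipid, x is bound peptide per lipid, K is the mole-fraction partition coefficient, and W is water, 55.3 M at 37°C. It usefully predicts equally effective doses, but x and K are apparent even when the fit is excellent. K can be several times the tryptophan-derived value. As an arithmetic example, at 150 µM lipid, taking K as 500,000 instead of 125,000 changes the bound share from 25% to 58%. One unproven explanation is that leakage reflects irreversible events beyond binding.

**2. What should she measure instead?**

She should determine free peptide from its emission. She prepares marker-free samples spanning her undiluted assay concentrations, with identical buffer, temperature and timing, remembering that equilibration can take an hour. She records complete spectra of stirred samples excited at 280 nm and subtracts vesicle-only spectra.

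She fits peptide alone, at known concentration C, to a log-normal band, usually centered near 355 nm. She then fits every mixture with two bands, holding the free band's position and width while adjusting its amplitude and all three bound-band parameters. A fully bound standard is unnecessary. Free peptide is F = C × (sample free-band amplitude/reference amplitude), from which x = (P − F)/L and K = xW/F.

**3. How should she check and use the values?**

The bound band should move toward the blue, reaching roughly 330–335 nm for buried tryptophan. Without a shift, the method cannot work. She confirms that 0 ≤ x ≤ P/L and looks for aggregation in her own mixtures by dynamic light scattering. She interpolates between conditions, since K may vary non-monotonically with peptide or lipid. Support for the leakage discrepancy is limited, so she compares her two estimates and applies no borrowed correction.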